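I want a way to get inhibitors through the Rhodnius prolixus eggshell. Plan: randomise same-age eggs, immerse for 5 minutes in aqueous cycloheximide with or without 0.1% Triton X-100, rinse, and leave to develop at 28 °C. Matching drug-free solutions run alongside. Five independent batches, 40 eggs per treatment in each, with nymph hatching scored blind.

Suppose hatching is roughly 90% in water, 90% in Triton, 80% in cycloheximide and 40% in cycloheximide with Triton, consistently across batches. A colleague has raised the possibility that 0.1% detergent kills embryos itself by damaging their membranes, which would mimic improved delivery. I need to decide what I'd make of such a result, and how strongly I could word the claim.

Following the cycloheximide from the bath, I see it either rinsing away, lodging in the shell or reaching the embryo, where it can stop translation and prevent hatching. Triton takes the same route, but alone it leaves hatching at 90%. If the two acted independently, I would expect about 80% with both. Explaining 40% by detergent killing would require Triton to kill half the otherwise viable embryos, and its own control shows no such loss.

Could Triton instead make embryos more sensitive without admitting more drug? Hatching cannot strictly separate those effects, but the detergent would have to cross the shell and halve survival with the drug while doing no visible harm alone. Better wetting and penetration of the shell's pores and waxy barrier is the simpler explanation.

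I would take this as good evidence of a useful delivery method and write: "Triton X-100 at 0.1% increased the effect of externally applied cycloheximide, reducing hatching from 80% to 40% without affecting hatching on its own, consistent with improved penetration of the eggshell." To claim increased uptake outright, I would measure drug in the egg contents, separated from the shell. Other inhibitors would each need checking.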